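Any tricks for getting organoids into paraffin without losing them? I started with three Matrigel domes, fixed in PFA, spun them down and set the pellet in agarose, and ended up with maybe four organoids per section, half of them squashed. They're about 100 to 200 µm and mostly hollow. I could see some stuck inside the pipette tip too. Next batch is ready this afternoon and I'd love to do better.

I'd coat everything they touch, let them settle instead of spinning, and concentrate them in a very small agarose plug. You're probably losing them to plastic, collapsing them in the spin and spreading the survivors through too much gel.

Pool six to eight domes if you can spare them. Rinse tubes and tips with 1% BSA in PBS, and use wide-bore or cut P1000 tips. Lift the domes gently into cold Cell Recovery Solution and leave on ice for 30 to 45 minutes, inverting occasionally, until the Matrigel dissolves. Cold PBS also works, though less thoroughly. Let them settle for 10 to 15 minutes, then fix in 4% PFA for 30 to 60 minutes at room temperature. Wash twice by settling, checking the supernatant under the microscope before discarding it. If they won't sink, use 50 to 70 g for two or three minutes.

Remove nearly all the liquid, warm the tube briefly, and add 30 to 50 µL of 2% low-melting agarose at about 40°C, or just-molten HistoGel. Transfer to a small, warm mold and keep it liquid for a few minutes so they sink into one plane, then chill. Top up with more gel for handling and mark the top. A little eosin on the organoids beforehand makes them much easier to follow.

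Process in biopsy paper on a short biopsy schedule with graded ethanols, starting at 50%, since abrupt dehydration also collapses cysts. Embed with the organoid face down, trim very sparingly, and collect serial 4 to 5 µm sections, checking unstained ones as you go. The whole layer may only last 30 or 40 sections.

If they collapse during recovery, or you only have a few domes, skip the release. Fix the domes in the well with warm PFA, aspirate carefully because the Matrigel softens, cover with agarose and process the whole disc. You'll get fewer per section, but usually the best shapes.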